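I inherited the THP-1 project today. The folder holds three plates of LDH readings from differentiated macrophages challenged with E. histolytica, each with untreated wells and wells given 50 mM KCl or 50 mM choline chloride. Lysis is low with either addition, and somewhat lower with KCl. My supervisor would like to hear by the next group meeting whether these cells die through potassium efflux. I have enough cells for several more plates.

My first thought is to test the small gap between the two salts, but that would tell me little. Choline is plainly doing something, perhaps osmotically or through channels. If KCl reached its ceiling well below 50 mM, a large difference in potency could look just like this.

So I need full curves, with six twofold dilutions down from 50 mM and a zero. I'll bring in NaCl as well, because which control protects more can change with cell type. Potassium sulfate at half strength will show whether protection follows potassium when the anion changes.

I'll read at one hour, subtract each salt's parasite-free release and call killing without additions 100%. Then I'll fit killing = B + (100 − B)/(1 + (c/IC50)^h), with c the added cation, B the floor and h the slope. What I report is each control's IC50 over KCl's, with intervals. If those stay above one and the potassium salts agree, I can say "selective". Saying "host efflux" will also take channel knockdown and evidence that potassium falls before lysis.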